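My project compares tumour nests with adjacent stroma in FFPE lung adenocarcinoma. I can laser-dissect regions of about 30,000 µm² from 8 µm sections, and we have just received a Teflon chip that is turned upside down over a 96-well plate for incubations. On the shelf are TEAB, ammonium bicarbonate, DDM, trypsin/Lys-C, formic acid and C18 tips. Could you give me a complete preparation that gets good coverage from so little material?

Leave the DDM on the shelf. It protects small samples in tubes, but liquid hanging from Teflon has so little contact with a binding surface that the protection is probably unnecessary. It also reduces the surface tension keeping the liquid in place. Expect the best coverage with none, and progressively less as you add it, even if you wait until after decrosslinking.

1. Prepare 25 mM TEAB in water. It should give roughly a tenth more protein groups than ammonium bicarbonate, and stronger buffer is unlikely to help.
2. Put 13 µL on each region. If you cut directly into buffer, use 15 µL and finish within 40 minutes, because open drops lose about 0.13 µL per minute.
3. Turn the chip over onto a prechilled 96-well plate. Each enclosed well becomes humid, which limits evaporation.
4. Heat on a 90 °C block for 40 minutes with its lid off, then allow five minutes of cooling.
5. Add 2.5 µL of trypsin/Lys-C at 10 ng/µL.
6. Invert again and digest for one hour at 37 °C. Keep this step in the drop, as digestion on the tip can cost about half your identifications.
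7. Confirm that the drops have stayed suspended and lost only about 1 µL.
8. Acidify with 1 µL of 10% formic acid, then spin into conditioned C18 tips at 800 × g for one minute.
9. Search without fixed cysteine alkylation, since nothing was alkylated.

Support for omitting DDM is narrow, and laboratories do not all agree. Before committing your lung cohort, prepare at least five matched regions without it and five with 0.02%. Search the two sets independently and compare identifications, coefficients of variation and missed cleavages. Include reagent and empty-membrane blanks, which can yield several hundred protein groups by themselves.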